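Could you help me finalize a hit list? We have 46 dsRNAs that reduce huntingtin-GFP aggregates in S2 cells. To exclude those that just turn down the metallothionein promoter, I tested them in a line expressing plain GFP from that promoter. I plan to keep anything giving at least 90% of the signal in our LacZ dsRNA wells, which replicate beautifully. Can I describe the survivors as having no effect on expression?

You first need to know whether LacZ dsRNA leaves expression alone. Even one short match to a fly transcript might dim those wells, and every replicate would share the error. If LacZ gave 80% of normal signal, your cutoff would admit hits that had lost 28%.

1. Search both strands of your LacZ fragment for 19-nucleotide matches to fly transcripts.
2. Most importantly, plate LacZ beside untreated cells and an unrelated control dsRNA without matches, all induced identically. Measure GFP per cell in independent experiments, and calculate each control's ratio to untreated cells with a confidence interval.
3. If all three agree well within 10%, your filter stands. If both dsRNAs are equally low, suspect a general treatment effect and keep a dose-matched baseline.
4. If only LacZ is low, provisionally multiply every hit-to-LacZ ratio by the LacZ-to-untreated ratio. Then retest survivors against the clean control in both lines.

Evidence for this problem is limited, so your control may be fine. Until you know, write "indistinguishable from LacZ dsRNA, whose neutrality is untested."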